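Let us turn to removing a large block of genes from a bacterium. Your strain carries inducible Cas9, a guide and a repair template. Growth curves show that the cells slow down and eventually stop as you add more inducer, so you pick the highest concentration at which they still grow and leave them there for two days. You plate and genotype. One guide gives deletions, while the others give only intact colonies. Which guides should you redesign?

That concentration came from a growth curve, which measures tolerance of continuous Cas9 expression. To be edited, a cell need only survive a brief exposure, and your mild dose may leave weaker guides short of Cas9. So redesign nothing yet. Grow the cells uninduced, then give them about five times the growth-arresting concentration for one generation, staying below what the Cas9-free parent tolerates. Let them recover on inducer-free plates and genotype again. Apparently dead guides may now yield deletions. The evidence is limited, so run your old induction alongside.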